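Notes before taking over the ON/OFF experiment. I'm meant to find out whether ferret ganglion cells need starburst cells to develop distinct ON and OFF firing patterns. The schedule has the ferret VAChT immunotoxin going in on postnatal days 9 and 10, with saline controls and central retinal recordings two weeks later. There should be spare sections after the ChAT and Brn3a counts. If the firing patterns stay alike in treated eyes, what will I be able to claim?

My first impulse is to claim a starburst requirement, but this treatment also wipes out roughly nine tenths of the horizontal cells in central ferret retina. That is as hard as it hits the target. The tissue gets thinner as well. Since most ganglion cells survive and the antibody stains selectively, our scheduled checks would leave me falsely confident.

The spare sections are what I need. I'll stain treated and control slides for calbindin, count the cells at the outer boundary of the inner nuclear layer at equal eccentricity, and confirm the depletion with calretinin. Adding recoverin and a thickness measurement to the ChAT and Brn3a work will take me through the full depth.

I expect two heavily depleted classes, and no tally can tell me which one matters for ON and OFF firing. To pursue the starburst question itself, I'd first try a separate, more selective manipulation. For this experiment, I'll reserve the slides now and describe any failure of the patterns to diverge as a result of immunotoxin treatment and general circuit disruption.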